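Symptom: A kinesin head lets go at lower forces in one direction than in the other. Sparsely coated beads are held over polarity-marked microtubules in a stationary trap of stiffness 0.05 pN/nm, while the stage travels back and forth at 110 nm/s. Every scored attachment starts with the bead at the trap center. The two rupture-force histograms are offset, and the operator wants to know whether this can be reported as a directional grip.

Dismissing this offset as a loading artifact would throw away a valid measurement. That concern arises when a trap jumps to its target, loading the bond at thousands of piconewtons per second and possibly changing how it breaks. Here, stiffness times speed is only 5.5 pN/s, and attachments start unloaded, so there is no such spike. Proceed with the ordinary comparison. Apply a Kolmogorov–Smirnov test to the two distributions and bootstrap confidence intervals for their means. If the difference holds, report direction-dependent release and state the loading rate.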